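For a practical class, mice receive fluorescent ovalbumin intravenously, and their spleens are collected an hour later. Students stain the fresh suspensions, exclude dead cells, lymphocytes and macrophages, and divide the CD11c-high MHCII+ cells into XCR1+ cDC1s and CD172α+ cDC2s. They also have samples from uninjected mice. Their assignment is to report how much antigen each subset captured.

**When does a standard cDC2 gate exaggerate uptake?**

It does so in FLT3L marrow cultures, where roughly half the gated cells can be precursors that capture avidly but prime weakly. Those cultures require selecting CD115− CX3CR1− cells.

**Does that apply to these samples?**

No. These cells came straight from spleen, where no equivalent precursor is established. An untested exclusion could discard genuine cDC2s.

**How should the students proceed?**

They should keep their gates and report each subset's percentage of labelled cells and median fluorescence against the uninjected controls.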